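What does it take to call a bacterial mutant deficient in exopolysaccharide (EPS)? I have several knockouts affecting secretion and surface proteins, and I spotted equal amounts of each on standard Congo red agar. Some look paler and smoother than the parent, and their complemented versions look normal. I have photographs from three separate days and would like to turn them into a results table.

A table built from those photographs could label strains as EPS-deficient when they make normal amounts. At the customary 20–30 µg/mL, Congo red can inhibit cells with a damaged envelope, and sparse growth looks pale. Equal inocula need not grow equally. Complementation repairs dye resistance too, so rescue fits either explanation.

1. Spot parent, mutant, complemented strain and a known EPS-negative strain on plates that differ only in the presence of dye. Record growth and color separately.

2. Count survivors. This matters most, because a crowded spot can hide substantial losses. Plate tenfold dilutions in triplicate on 1.5% agar with and without Congo red, and determine colony-forming units (CFU). Plating efficiency is CFU/mL with dye divided by CFU/mL without. Fold sensitivity is the parent's efficiency divided by the mutant's.

3. Stain independently, using one set of 0.5% agar plates with 50 µg/mL calcofluor white and another with 20 µg/mL trypan blue. These are Myxococcus xanthus starting conditions, so adapt them to your species. Growth must be comparable and the negative control must stain poorly. Use less dye if growth suffers.

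4. For sensitive Gram-negative mutants, compare bulky or hydrophobic antibiotics, such as vancomycin and rifampin, with a small one, such as ampicillin. Increased susceptibility to the first group alone supports a leaky outer membrane. Use several probes, since responses vary.

Where survival drops but the other stains are normal, enter "Congo red sensitive, no detectable EPS defect." Where growth matches and several stains weaken, enter "reduced EPS." A strain can be both sensitive and short of EPS, and these qualitative stains can miss modest changes.

The evidence is too narrow to say how often this happens, so check each knockout. Unchanged growth and plating efficiency make toxicity unlikely. Until you have those data, tabulate appearance only.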